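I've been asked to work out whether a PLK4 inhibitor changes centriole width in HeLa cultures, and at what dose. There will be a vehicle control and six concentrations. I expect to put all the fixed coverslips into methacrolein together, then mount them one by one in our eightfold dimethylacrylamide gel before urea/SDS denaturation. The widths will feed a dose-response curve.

That queue could mimic a drug effect. With this chemistry, centrioles in at least one human cell type swell most after 7–10 minutes of anchoring, and end up roughly 15% narrower by twenty. HeLa might do likewise, and dividing by gel expansion wouldn't correct it.

Size depends on denaturation as well, so I'll check the vehicle cells' scaled distal acetylated-tubulin rings against the known 193 nm before fitting anything. I'll stagger the coverslips so that each gets eight minutes in 0.1% methacrolein at 37 °C before gelation.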